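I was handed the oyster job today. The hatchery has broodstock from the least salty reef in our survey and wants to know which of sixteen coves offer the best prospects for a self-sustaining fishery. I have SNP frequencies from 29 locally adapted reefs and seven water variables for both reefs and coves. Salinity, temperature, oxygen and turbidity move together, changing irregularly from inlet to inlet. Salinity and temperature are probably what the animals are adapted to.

I need a geometric genomic offset, so I need trustworthy SNP effects. My instinct is to put everything into one latent factor mixed model. But can 29 reefs tell it how much belongs to salinity and how much to salinity's companions? I doubt it, and the resulting noise could leave me worse off than ignoring the genetics.

So I'll fit seven models, each with a single variable. I'll be counting some signal more than once, which I can accept because the likely drivers are measured. I'd be less confident with only proxies.

First I'll standardize the reef variables and carry that scaling over to the coves. A genetic PCA will set the number of factors, and all L filtered SNPs stay in. The seven effect vectors become the columns of B. Each cove scores dᵀBᵀBd/L, with d its environmental difference from the broodstock reef, and the lowest goes first.

Only simulations back this choice. I'll compare against squared Euclidean distance and a fit to leading environmental components, drop each reef in turn, and report coves that jump around as uncertain.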